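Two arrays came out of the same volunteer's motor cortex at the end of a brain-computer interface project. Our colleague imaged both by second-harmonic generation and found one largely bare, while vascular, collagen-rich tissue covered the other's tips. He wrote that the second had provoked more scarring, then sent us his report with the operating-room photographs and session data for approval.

Normal pia gives a collagen signal just as scar does, and it can leave the brain draped over an array. His difference could therefore have arisen at explantation. He should overlay a mirrored tracing of the tip-side vessels on the cortex photographed before implantation. Agreement identifies pia, which must be set aside before comparing any scar. Experience with such matching is sparse, so he should check that rotated tracings fit worse. Strong spikes on those electrodes through the closing sessions would indicate that the tips had been in cortex. Without them, penetration remains uncertain.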